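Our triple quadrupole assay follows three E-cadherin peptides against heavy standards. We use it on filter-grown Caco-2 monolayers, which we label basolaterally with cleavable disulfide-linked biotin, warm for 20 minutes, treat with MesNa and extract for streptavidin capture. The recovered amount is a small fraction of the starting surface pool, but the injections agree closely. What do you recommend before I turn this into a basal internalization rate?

Heavy standards cannot tell whether a peptide came from an endosome or from surface E-cadherin that escaped reduction. With low uptake, the latter could supply much of a very reproducible peak.

Run labeled filters that are stripped without ever being warmed. Their signal over the unstripped total estimates the residual, r. The extra fraction recovered after warming estimates uptake, f. Calculate the surface contribution as r(1 − f)/[f + r(1 − f)]. At 3% uptake, a 2% residual would contribute about 40%, whereas 0.1% would contribute about 3%.

If yours is substantial, strip, quench with iodoacetamide, and bathe the intact basolateral surface in ice-cold free streptavidin, at 25–50 µg/mL in PBS with 1% BSA, for 30 minutes. Wash both chambers five times before extraction to protect internal biotin from the excess. Process cold filters identically and subtract their value for each peptide.

Results differ by laboratory, and masking is not well established on filters. Verify by staining that cold monolayers match unlabeled ones and that warmed monolayers keep their vesicular signal.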